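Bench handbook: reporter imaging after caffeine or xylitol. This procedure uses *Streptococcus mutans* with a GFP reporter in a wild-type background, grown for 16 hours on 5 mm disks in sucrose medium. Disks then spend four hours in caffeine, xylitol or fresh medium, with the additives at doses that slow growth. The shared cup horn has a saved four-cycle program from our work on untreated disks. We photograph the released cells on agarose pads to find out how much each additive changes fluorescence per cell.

These cells are stressed while already surrounded by a glucan-rich matrix. Even when growing slowly, they can induce the surface lectin GbpC, which appears to bind them to that matrix. Expect the saved program to disperse controls yet leave big clumps from treated disks. Skipping those clumps during imaging may remove the strongest responders.

1. Grow spare disks for all three conditions. Controls alone cannot reveal how much sonication treated biofilms need.
2. Put each disk in 750 µl of buffered saline and run 4, 8, 12 or 16 cycles at full amplitude, 10 seconds on and 10 seconds off. Keep the horn ice-cold to limit heat damage.
3. Photograph three or more fields per tube in transmitted light, so that brightness does not influence what you see. Divide the area of objects bigger than a pair by all cell area. Thick clumps hold more cells than this fraction suggests.
4. Find the fewest cycles that disperse the toughest condition, and use that number on every disk. This step matters most, because it makes the imaged cells representative while keeping handling equal. Twelve cycles is a reasonable first guess, but horns differ.
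5. Check that the fraction is about equally low in all groups. Also compare control colony counts and GFP after the short and long programs, since sonication damage would introduce its own error.
6. If cohesion is of interest, give separate disks the mild program that just disperses controls and score the remaining clumps. The longer program would erase that difference.
7. Before introducing another additive, grow liquid cultures with and without it, add high-molecular-weight dextran to 100 µg/ml, and swirl for up to two minutes. Faster clumping warns of possible toughening.

Support for this resistance is qualitative and limited to one strain background in vitro, and the imaging bias is inferred. Repeat steps 1 to 5 for any new strain, dose or biofilm age.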